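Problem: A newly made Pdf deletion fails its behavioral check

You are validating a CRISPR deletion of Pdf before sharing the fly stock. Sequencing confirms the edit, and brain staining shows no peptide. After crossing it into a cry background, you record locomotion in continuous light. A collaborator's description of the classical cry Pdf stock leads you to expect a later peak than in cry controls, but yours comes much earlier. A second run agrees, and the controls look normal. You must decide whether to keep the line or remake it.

Likely cause: The two laboratories may use different light levels. Flies without CRY still receive visual input, and when PDF is also missing, brightness strongly affects their peak time. They can appear many hours delayed in a dim incubator and similarly advanced in a bright one. Normal controls do not exclude this, since cry flies hardly shift, and repeating the same setting cannot expose it.

Remedy:

1. Keep the line and test it beside the classical double mutant and cry controls at about 30, 300 and 1,000 lux. This is the decisive step. Allow roughly 30 flies for each combination, with identical entrainment and temperature.
2. Take light readings where the tubes sit. Exchange lamp details and, ideally, irradiance values with your collaborator, because lux compares poorly across spectra.
3. Collect nine days of data, and assign phase from each fly's fitted cosine peak on day two. Double-mutant rhythms usually last only four or five cycles.
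4. Tabulate rhythmicity and period by condition. Frequent late arrhythmicity and periods around two hours shorter than controls are expected. The short period contributes some drift even to early peaks.
5. Compute circular means and, for each light level, wrap the mutant-minus-control value as ((difference + 12) mod 24) − 12. Negative values mean earlier activity. Bootstrap individual flies to test for a change across levels. Where a jump approaches twelve hours, its direction is ambiguous, so fill in with more levels.
6. Repeat the whole set, allowing for two or three hours of variation between runs.

Interpretation: If both alleles follow a similar pattern across intensities, the early peak is no reason to remake the deletion. If they consistently differ under matched lighting, examine genetic background. Do not require an exact match to another laboratory's times. On the stock sheet, give each direction with its intensity, and describe it as a change in activity timing, since behavior alone does not show that the molecular clock shifted.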